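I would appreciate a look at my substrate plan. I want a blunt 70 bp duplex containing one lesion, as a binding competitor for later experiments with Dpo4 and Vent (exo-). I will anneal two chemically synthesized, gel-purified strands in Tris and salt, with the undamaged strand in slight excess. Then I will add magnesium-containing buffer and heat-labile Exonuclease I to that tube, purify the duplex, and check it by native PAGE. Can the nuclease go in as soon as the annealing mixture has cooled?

Your duplex is made by annealing synthetic strands, so the digestion tube contains no polymerase and no dNTPs. That means the nuclease can go straight in.

The preparation that needs more care is one made by PCR and lesion bypass with Dpo4 and Vent (exo-). There, experience at the bench indicates that adding Exonuclease I directly at 37 °C can yield primer dimers if spare primers and nucleotides remain, so the reaction is column-purified first. You also have spare oligonucleotide, but nothing in your tube can extend it. Your polymerases only meet the DNA in later experiments, after the excess strand is gone.

Once the mixture has cooled, add the magnesium-containing buffer and 0.5 µl of heat-labile Exonuclease I per 100 µl, and incubate at 37 °C as in your usual protocol. The enzyme digests the unpaired strand and leaves the duplex. Then purify the DNA and run your native gel as planned, with no cleanup between annealing and digestion.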